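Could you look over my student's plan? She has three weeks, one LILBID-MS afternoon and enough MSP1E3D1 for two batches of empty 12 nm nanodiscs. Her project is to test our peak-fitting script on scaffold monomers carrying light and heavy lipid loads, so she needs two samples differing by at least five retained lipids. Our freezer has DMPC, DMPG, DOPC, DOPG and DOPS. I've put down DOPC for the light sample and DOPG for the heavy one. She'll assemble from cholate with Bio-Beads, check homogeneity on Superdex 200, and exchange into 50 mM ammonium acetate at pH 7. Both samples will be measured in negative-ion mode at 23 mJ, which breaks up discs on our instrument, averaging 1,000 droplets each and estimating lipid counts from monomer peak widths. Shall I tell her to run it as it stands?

Let's start with the size of the difference we need. Five of these lipids weigh about 3.9 kDa, against roughly 30 kDa for the scaffold, so that shift should be visible. DOPC and DOPG differ by only about 11 Da, which won't confuse the count. Both are fluid at room temperature, so assembly looks routine, and we already know that 23 mJ breaks up the discs.

Will the loads actually differ by five? A disc this size typically holds around 120 lipids per scaffold, so supply is ample, but we count only those that survive desorption. If, say, ten DOPC stay attached, we need fifteen DOPG, or five if we have the order backwards. Anionic PG could cling to the scaffold's lysines and arginines, but it could also be shed more readily from a negatively charged ion. And if retention depends mostly on chain contacts, two dioleoyl lipids may look alike. Nothing we have excludes a gap of only one or two, and Superdex won't tell us. Swapping in DMPC would just be another guess, so the weak point is spending all our scaffold on one untested pair.

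Do we have to? Assuming typical 50 µm droplets, 1,000 of them contain about 65 nL, and loading takes a few microliters. At a typical 10 Hz, acquisition takes under two minutes. Cleaning between samples and losses during purification will cost far more, but half-size batches should still leave plenty, and four samples should fit into the afternoon.

So let's have her split the scaffold into four half-size assemblies, using DOPC, DOPG, DMPC and DMPG, with the dimyristoyl pair assembled near 24 °C. She measures all four at 23 mJ and assigns light and heavy afterwards. Because width reflects the spread of loads as well as instrumental broadening, she should confirm the gap from centroid masses. I'm confident this improves her odds, though it cannot guarantee five lipids.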